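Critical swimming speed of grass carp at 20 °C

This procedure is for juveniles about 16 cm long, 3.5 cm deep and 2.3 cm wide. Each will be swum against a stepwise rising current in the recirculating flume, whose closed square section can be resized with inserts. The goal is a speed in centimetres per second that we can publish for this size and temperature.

1. Work out the body's cross-section, since it determines the setup. Here π × 3.5 × 2.3 / 4 gives 6.3 cm².
2. Above all, choose a section about fifty times that area, here 18 cm square, for 2% blockage. Do not settle for "under 10% with tail room." At 9%, these carp come out almost a quarter slower, and roughly four fifths of the deficit survives Bell–Terhune correction.
3. Confirm pump capacity, because this takes nearly five times the flow of a 9% section.
4. Allow 96 cm of length, straighten the flow and calibrate it, so the fish has space and meets a known, even current.
5. Swim each fish to fatigue. To credit the unfinished step, multiply the increment by the fraction of that step endured and add it to the last completed speed.
6. Validate any smaller section, because no safe ceiling has been demonstrated. Begin with 12 cm square, which is below 5%. Randomly split size-matched fish between the two sections, calibrated separately, with equal length, temperature and protocol.
7. Compare corrected speeds. Keep the smaller section if the confidence interval excludes any important gap, and add fish if it is inconclusive. If the smaller section is clearly slower, use the 18 cm one.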